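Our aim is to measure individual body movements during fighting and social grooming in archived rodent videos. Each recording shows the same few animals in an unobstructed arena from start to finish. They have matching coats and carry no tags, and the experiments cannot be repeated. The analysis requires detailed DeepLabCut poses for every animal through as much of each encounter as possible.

The decisive detail is that the behaviors of interest involve overlap within a group that never leaves view. Multi-animal tracking loses keypoints at those moments, and enlarging the training set helps little. We will therefore make identities visible and use single-animal mode, which outputs every named point.

A preliminary multi-animal tracker will follow about six points per animal, since two alone can fail. After correcting swaps, we will draw two points per animal onto the videos in individual colors. These markers can be imperfect, and roughly three quarters correct may suffice.

The final project will use `multianimal=False`, with a part for each animal and landmark, such as `cyan_hip`, and no skeleton links between animals. Training and prediction will both use the marked videos. We will annotate every animal, favor encounters, and add batches of about 200 frames until validation accuracy flattens.

As the method is not widely tested, we will judge it by the share of all ground-truth points correctly recovered in held-out crowded and uncrowded scenes. Abrupt jumps and unrealistic body lengths will be flagged.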